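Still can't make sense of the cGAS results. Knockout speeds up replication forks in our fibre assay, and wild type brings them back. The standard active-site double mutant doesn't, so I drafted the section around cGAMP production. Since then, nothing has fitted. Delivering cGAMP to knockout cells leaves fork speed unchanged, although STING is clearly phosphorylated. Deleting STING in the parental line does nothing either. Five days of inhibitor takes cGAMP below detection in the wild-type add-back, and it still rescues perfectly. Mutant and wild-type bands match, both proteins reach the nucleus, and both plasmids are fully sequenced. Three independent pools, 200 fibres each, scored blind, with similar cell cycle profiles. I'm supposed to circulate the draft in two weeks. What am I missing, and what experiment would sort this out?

Your mutant has probably lost something besides catalysis. The cGAMP, STING and inhibitor results all argue that fork slowing is independent of cGAMP signalling. The likeliest explanation is that cGAS slows forks by binding DNA or chromatin, and that your substitutions disturb this. Matching bands and nuclear entry don't test binding.

The deciding experiment is a rescue with cGAS inactivated by different routes, since another active-site allele, such as G212A/S213A in place of E225A/D227A, could share the defect. Compare empty vector, wild type, your double mutant, a single substitution that blocks activation and a DNA-binding mutant. For human cGAS, try L174N to impair activation, checking that it still binds DNA, and K407E/K411E for DNA binding. Match expression, then measure fork speed and DNA-stimulated cGAMP in the same pools. One verified inactive allele that rescues argues that catalysis is dispensable even if the others fail, and failure of the DNA-binding mutant then implicates binding. Check a rescuing L174N carefully for residual activity, as its active site is intact.

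Order those now, and this week run salt fractionation on your existing pools at roughly 150, 300, 500 and 750 mM NaCl. Altered elution would support a binding defect. A normal profile mainly reflects nucleosome tethering, so follow it with a DNA pulldown or EdU proximity ligation. If your double mutant and L174N both bind normally yet fail to rescue, a catalytic requirement is more plausible but still unproven, so revisit residual local activity with a second inhibitor.

Meanwhile, redraft around cGAS restraining forks independently of STING and detectable cGAMP. Report the mutant's failure to rescue as unexplained and DNA binding as a hypothesis, so you can circulate on time even if the new pools aren't ready.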